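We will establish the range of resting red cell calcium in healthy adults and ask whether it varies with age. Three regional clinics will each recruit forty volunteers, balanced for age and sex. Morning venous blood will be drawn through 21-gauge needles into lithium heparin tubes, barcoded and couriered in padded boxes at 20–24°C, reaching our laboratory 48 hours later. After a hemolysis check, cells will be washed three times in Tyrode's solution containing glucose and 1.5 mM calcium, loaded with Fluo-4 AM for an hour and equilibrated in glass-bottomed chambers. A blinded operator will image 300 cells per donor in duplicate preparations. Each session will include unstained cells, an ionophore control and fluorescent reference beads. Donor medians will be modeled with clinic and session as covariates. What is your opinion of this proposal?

Resting red cell calcium is held at tens of nanomolar by an ATP-driven pump working against a steep gradient, so the main question is whether the cells reach the microscope in their original state.

Collection looks reasonable. Heparin leaves extracellular calcium largely available, while 21-gauge needles and padded boxes limit mechanical stress. Washing in physiological calcium with glucose avoids draining the cells. Fluo-4 is a sensible choice because hemoglobin interferes badly with ultraviolet ratiometric dyes, and your controls address autofluorescence, dye responsiveness and instrument drift. The range will be in relative fluorescence, which is adequate for comparing ages.

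The 48-hour journey is harder to dismiss. Heparin tubes contain no added nutrients, and blood cells keep consuming glucose at room temperature. At a rough rate of 0.3 mM per hour, the supply would be gone within the first day. ATP then falls as the sample acidifies, weakening calcium extrusion. Accumulating calcium can open Gardos channels, causing potassium loss and shrinkage. Glucose in the Tyrode's solution may permit some recovery, but you cannot assume that an hour or so restores the original distribution.

Your checks would probably miss this, because depleted cells can remain intact and still respond to ionophore. Equal shipping times do not solve it either, since clinic and session covariates cannot remove a shift shared by every sample. If tolerance of starvation varies with donor age, you could even mistake a storage effect for a physiological age trend.

I am fairly confident that the proposal risks measuring storage stress instead of resting calcium, although I cannot predict the size of the bias. I would make one change, which is to wash, load and image the cells within a short, consistent interval after collection, roughly four hours at most. That could mean imaging at the clinics or bringing volunteers to your laboratory. The rest of the protocol can stay as written.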